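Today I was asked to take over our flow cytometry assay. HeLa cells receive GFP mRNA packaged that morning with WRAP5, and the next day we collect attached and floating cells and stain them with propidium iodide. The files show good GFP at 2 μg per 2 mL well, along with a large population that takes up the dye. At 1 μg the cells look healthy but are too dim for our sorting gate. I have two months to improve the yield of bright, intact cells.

Dye uptake reports membrane damage, and the damage these particles do depends on their age as well as their dose. All my files come from fresh mixtures, so another dose titration would miss that variable. Particles kept assembled at 4 °C for one to three months can be far gentler and still express well. Loss of free peptide, into the particles or onto the tube, is a plausible but untested reason.

Lowering the dose would be my first choice, but the gate rules that out, so I must formulate now. The peptide needed in nanomoles is 3 × micrograms of mRNA × charge ratio ÷ charges per peptide. With five charges on WRAP5 and a ratio of 5, my 20 μg needs 60 nmol. I will dilute the two to equal volumes in 5% glucose, pipette mRNA into peptide, wait 30 minutes and sonicate for five. The mixture then stays at 4 °C for a full month, as the minimum useful wait is unknown. I will reserve unmixed peptide and frozen mRNA.

Before use, I want dynamic light scattering to show 50–90 nm and polydispersity around 0.4 or less. If the sample is heterogeneous, I will sonicate it for another five minutes and remeasure.

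Aged and freshly made particles will share one plate, alongside untreated wells and wells for full lysis. Uptake gets four hours without serum, which would otherwise nearly abolish expression, and then I will add serum to 10%. At 24 hours I will acquire the cells with identical settings and gates. Because disintegrated cells escape counting, I will also assay lactate dehydrogenase in the medium, calculating toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated).

I will keep the aged batch if toxicity is lower, ideally well under 20%, and enough cells reach the gate. If GFP disappears along with the damage, I will suspect lost material. The evidence is slim and the size of the benefit uncertain, so I will repeat the comparison before sorting.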